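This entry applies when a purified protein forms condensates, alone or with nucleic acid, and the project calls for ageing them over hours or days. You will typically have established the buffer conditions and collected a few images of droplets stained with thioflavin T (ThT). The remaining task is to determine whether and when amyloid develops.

1. Measure bulk ThT fluorescence from mixing onward, because droplets can keep their shape and apparent brightness while fibrils accumulate. Start with 10–20 µM dye and readings every 15 minutes (excitation 440 nm, emission 485 nm).
2. Seal the plate and standardise temperature and agitation, since evaporation, heat and shaking alter the kinetics.
3. Subtract a blank of dye plus any nucleic acid to remove background. If available, run a variant that condenses without fibrillising, as it reveals drift.
4. Scale each clearly rising curve from 0 for fresh condensates to 1 at the plateau, and report when it reaches 0.5. This discounts the glow that droplets have from the start.
5. Examine fresh and aged material by negative-stain electron microscopy, because fluorescence alone does not demonstrate fibrils. Record conversion when new, unbranched fibrils accompany a sustained rise.
6. Never require droplet brightening, even as one criterion among several, because it can veto a real conversion. Evidence for unchanged brightness is limited and your protein may differ, so compare images with bulk curves before timing anything by microscopy.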